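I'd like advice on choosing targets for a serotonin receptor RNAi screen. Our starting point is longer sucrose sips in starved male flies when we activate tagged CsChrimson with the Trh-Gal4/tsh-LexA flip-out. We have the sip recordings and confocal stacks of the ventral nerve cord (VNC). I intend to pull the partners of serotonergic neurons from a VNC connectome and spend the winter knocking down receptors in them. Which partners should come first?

Hold off on ranking partners until you know the effect starts in the VNC. This flip-out can also express in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. The SEL cells occupy the position of known sugar-responsive neurons. If they drive your phenotype, you could spend the winter screening the wrong circuit.

1. **Extend your imaging to the brain.** Co-stain several flies of the behavioral genotype for serotonin and the tag, counting SEL and PLP cells. Presume both are present until you have looked.

2. **Compare three genotypes.** Use the flip-out, full Trh-Gal4 and Trh-Gal4 with tsh-Gal80. The first and last can have brain cells in common.

3. **Standardize the assay.** Include fed and 24-hour-starved flies, unlit siblings and lit genetic controls. Titrate the light and deliver two-second pulses on food contact, because VNC serotonin also slows movement.

4. **Quantify durations and inter-sip intervals separately.** Use Cohen's d, (test mean − control mean)/pooled standard deviation, if data are roughly normal. If not, use Cliff's delta, P(test > control) − P(test < control).

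5. **Compare directions by genotype and state.** A reversal cannot justify a cord-only screen, since a small brain subset may oppose the broader population.

6. **Define the starting population.** Unless imaging rules out the brain cells, your proposal should attribute longer sips to VNC, SEL and PLP neurons together.

7. **Separate the groups.** Retest after removing brain expression and verifying its absence, and try a selective SEL driver.

If the effect survives without brain expression, proceed with VNC partners, remembering that slowed locomotion could lengthen sips indirectly. If SEL activation reproduces it, include SEL targets. If neither happens, consider PLP cells or a joint requirement. Existing evidence is thin and does not distinguish these outcomes, so let these tests determine your list.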